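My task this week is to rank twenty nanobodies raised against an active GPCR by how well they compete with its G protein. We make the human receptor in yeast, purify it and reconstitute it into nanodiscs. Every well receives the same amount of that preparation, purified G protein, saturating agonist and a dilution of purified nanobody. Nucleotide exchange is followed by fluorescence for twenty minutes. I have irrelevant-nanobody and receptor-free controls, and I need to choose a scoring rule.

Score the nanobodies by loss of signal, as usual. I would hesitate if they were coexpressed with the receptor in living yeast for hours, because a stabilizer can then apparently bring enough additional receptor to the surface to outweigh competition and raise output. Here each well gets a fixed amount of purified receptor, with no synthesis or trafficking to improve. I will subtract the receptor-free rate, normalize initial rates to the irrelevant nanobody, fit inhibition curves and rank by half-maximal inhibitory concentration, taking the most potent inhibitors forward.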